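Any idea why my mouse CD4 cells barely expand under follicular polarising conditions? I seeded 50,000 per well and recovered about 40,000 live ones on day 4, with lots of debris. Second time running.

My best bet is that they are dying from weak activation at low density, made worse by IL-2 blockade if your recipe includes it. Follicular conditions give modest growth, but you should still recover more than you seeded.

Try 100,000 to 200,000 cells in 200 µl, in flat-bottom wells coated overnight with 3 to 5 µg/ml anti-CD3 in PBS, plus 2 µg/ml soluble anti-CD28. Use about 20 ng/ml each of IL-6 and IL-21, and delay any anti-IL-2 until day 2.

Next, check the medium. Mouse T cells need 50 µM 2-mercaptoethanol, so add it fresh, and make sure any blocking antibodies are azide-free. The other likely cause is damage during isolation. Aim for over 90% viability at plating, keep red cell lysis brief, and collect sorted cells into serum-rich medium.

To separate these, label with CellTrace Violet and run both densities beside a control with only anti-CD3/CD28 and 50 U/ml IL-2. If only the control grows, the polarising mix is responsible. If everything stays small and CD69-low at 24 hours, suspect the coating and try activation beads. Widespread early death points to the preparation or medium. If they divide and then crash, move them off anti-CD3 at 48 hours and feed.

Should that fail, peptide-stimulated TCR-transgenic cells with splenic antigen-presenting cells are a good fallback, and often polarise better.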